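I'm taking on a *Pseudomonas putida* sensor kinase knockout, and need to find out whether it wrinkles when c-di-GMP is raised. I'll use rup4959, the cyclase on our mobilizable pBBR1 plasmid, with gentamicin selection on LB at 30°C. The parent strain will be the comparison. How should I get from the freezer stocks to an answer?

I'm adding one genetic part in order to judge another, with a single readout for both. If the added part arrives broken but still selectable, the blank result gets pinned on the part under study. For me, that would mean smooth colonies from a faulty cyclase, and months spent on an innocent kinase.

I know of one warning about this construct: pBBR1 with rup4959 reportedly rearranges when electroporated, but not when conjugated. The reason is unknown. I'll use triparental mating, then, leaving recipient, donor and pRK600 helper on a filter overnight, and selecting with 50 µg/mL gentamicin plus 100 µg/mL nitrofurantoin to remove *E. coli*.

I'll streak at least 50 exconjugants of each strain and inspect them under the stereomicroscope at 48 hours. Should the knockout be smooth, I'll sequence its plasmid, cure it, mate the original back in and score 50 more. If it's still smooth, I'll complement the kinase and measure c-di-GMP before claiming anything, since Rup4959 itself depends on sensor kinase signalling and the level may never have risen.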